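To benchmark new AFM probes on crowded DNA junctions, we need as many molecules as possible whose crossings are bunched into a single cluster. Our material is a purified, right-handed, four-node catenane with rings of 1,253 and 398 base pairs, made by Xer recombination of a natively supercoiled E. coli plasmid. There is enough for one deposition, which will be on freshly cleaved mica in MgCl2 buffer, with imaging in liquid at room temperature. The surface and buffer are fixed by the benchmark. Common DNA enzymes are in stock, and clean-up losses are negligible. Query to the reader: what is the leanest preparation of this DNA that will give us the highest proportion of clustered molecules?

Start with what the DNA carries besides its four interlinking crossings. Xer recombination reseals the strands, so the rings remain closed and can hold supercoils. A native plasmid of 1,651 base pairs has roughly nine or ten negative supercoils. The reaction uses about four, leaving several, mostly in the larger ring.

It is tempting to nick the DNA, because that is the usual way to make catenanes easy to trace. Would a nicked ring really lie open while threaded twice through a partner only 398 base pairs long? Right-handed interlinking pushes the large ring towards positive writhe, so it may fold over with the small ring around the fold, bringing the crossings together. The remaining negative supercoils push the other way. Removing them could therefore favour a cluster, although you would also give up any compaction from their own plectonemes.

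Nothing in the stated facts ranks those effects, and here you have to rely on the limited experimental evidence available. On mica with magnesium, small supercoiled rings tend to keep few self-crossings, and this catenane is more often open when supercoiled and more often clustered when nicked. Scoring nicked and untreated portions of a later batch would show that on your own instrument. Do not assume it for other links or surfaces.

Nick the catenane, clean it up and deposit it all in the benchmark buffer. This should raise the clustered proportion, without making every molecule cluster. Use a site-specific nicking enzyme to limit the risk of cutting both strands and losing the link.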